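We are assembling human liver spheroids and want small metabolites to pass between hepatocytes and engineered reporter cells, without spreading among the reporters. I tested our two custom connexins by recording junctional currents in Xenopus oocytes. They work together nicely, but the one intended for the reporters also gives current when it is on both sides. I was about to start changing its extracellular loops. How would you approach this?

Leave the loops alone until you have recorded from human cells. Frog oocytes can show self-coupling that is undetectable in a mammalian host. Only one variant is known to behave this way, so check yours directly.

Express the proteins in HEK cells lacking Cx43 and Cx45, and confirm that they reach the membrane. Patch around ten pairs for each protein against itself, for the two together and for untransfected cells. Alter the loops if self-coupling survives. If only the intended pairing conducts, with any possible leak tolerably small, move to spheroids and include reporter-only controls.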